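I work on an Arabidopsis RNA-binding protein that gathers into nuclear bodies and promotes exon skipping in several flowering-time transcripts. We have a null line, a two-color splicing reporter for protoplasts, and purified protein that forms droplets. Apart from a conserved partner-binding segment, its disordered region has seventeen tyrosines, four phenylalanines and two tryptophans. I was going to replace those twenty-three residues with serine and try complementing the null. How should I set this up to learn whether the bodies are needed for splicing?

Aromatic residues in a disordered region can do jobs besides driving condensation, even when they lie outside every known binding segment. Human TDP43 illustrates this. Two tryptophans flanking its conserved helix support exon skipping, yet it condenses without them. Changing only its phenylalanines to serine prevents condensation with little cost to splicing. Your twenty-three-residue mutant could therefore fail for reasons unrelated to nuclear bodies.

1. Start by changing only the seventeen tyrosines to serine, because they are your most abundant type. Add another type only if condensation persists. This choice matters most, since each unnecessary substitution risks removing another function.

2. Build separate phenylalanine-only and tryptophan-only variants. If either still makes bodies but loses activity, those residues probably have another role, so keep them wherever you can.

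3. Score bodies in nuclei containing comparable concentrations of each protein. Should they be too small, screen versions with the RNA-binding domains replaced by a fluorescent protein.

4. Verify the best candidate as purified full-length protein, at concentrations spanning the nuclear level, both alone and with a range of RNA concentrations.

5. In null protoplasts, calculate skipping-dependent fluorescence over constitutive fluorescence for each cell and graph it against tagged protein level. Calibrate with wild type and with deletions of the disordered and RNA-binding regions.

6. Select stable plants with roughly native expression and assay the flowering-time transcripts by RT-PCR, because they may give a different answer from the reporter.

A single dispersed variant that restores splicing argues that visible bodies are unnecessary, however badly broader mutants perform. It would not exclude submicroscopic clusters or small gains in efficiency, and failure alone would settle nothing. The supporting evidence comes from TDP43 in one cell line, so let steps 2 to 6 show which residue type your protein can spare.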